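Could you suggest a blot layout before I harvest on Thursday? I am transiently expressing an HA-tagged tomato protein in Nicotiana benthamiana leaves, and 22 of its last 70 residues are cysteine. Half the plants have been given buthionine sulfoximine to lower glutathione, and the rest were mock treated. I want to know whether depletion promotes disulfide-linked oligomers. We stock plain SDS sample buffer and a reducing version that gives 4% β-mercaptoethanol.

Make a wider range of buffers. Your protein may be wholly oligomeric in both groups without reductant, concealing any extra crosslinks. Partial reduction should expose them by releasing loosely linked subunits first. Don't assume your 4% buffer reduces this protein completely.

1. Extract without reductant, adding 100 mM N-ethylmaleimide to block free thiols.
2. Bring aliquots to 0, 1, 4, 10 and 30% β-mercaptoethanol in SDS buffer. Equalize protein concentration and timing, and heat for ten minutes at 98°C.
3. Pair mock and depleted samples by dose, with reductant-free, uninfiltrated leaf extract separating the 0% pair from the others.
4. Blot the gel with its wells attached, and score oligomer/(monomer + dimer + oligomer).
5. Select a dose leaving clear monomer and oligomer in the mock sample, and use it on independent plants.

These doses are unvalidated, so check that monomer increases along the series and that the groups keep their order. Greater retention of oligomer suggests more crosslinking, though only indirectly. If your 0% lanes already contain a measurable mixture, you can skip the titration.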